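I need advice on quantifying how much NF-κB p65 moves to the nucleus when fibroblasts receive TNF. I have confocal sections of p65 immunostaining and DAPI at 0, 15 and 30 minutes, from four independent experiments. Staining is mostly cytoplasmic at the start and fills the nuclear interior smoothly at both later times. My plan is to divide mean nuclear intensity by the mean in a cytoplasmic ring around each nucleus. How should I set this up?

Your ratio suits these images. A mask and ring become misleading when a protein arrives in puncta beside an organelle, as proteins carried on vesicles can. The recruited signal then misses the mask and brightens the ring, so a gain can look like a loss. Your p65 fills the nuclear interior at both treated times, which puts the arriving protein in the numerator. You can use the standard analysis without a proximity score.

1. Confirm that acquisition settings match within each experiment and that the p65 channel is not saturated. Use sections through the middle of the nuclei.
2. Correct any uneven illumination, and subtract background measured in an area without cells.
3. Threshold DAPI to outline the nuclei, and separate any that touch. Exclude dividing cells and cells cut by the image border, using the same rules throughout.
4. Shrink each nuclear mask by a pixel or two to limit blur from the cytoplasm.
5. Draw a ring a few pixels wide, starting just beyond the original nuclear edge. Trim away any part outside the cell or over a neighbor. This deserves particular care in narrow fibroblasts, because empty space in the ring inflates the ratio.
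6. Inspect the outlines on images from every time point, then divide mean nuclear p65 by mean ring p65 for each cell.
7. Average the cells at each time within each experiment. Compare times using those means, keeping values from the same experiment matched. Your sample size is four.

A rising ratio means that p65 has shifted from the cytoplasm into the nucleus. Because the cytoplasm dims as the nucleus brightens, describe the result as a change in the nuclear-to-cytoplasmic ratio, which will differ from the fold change in nuclear protein. Plot all four time courses so that readers can judge their consistency.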